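When a model treats an uncertain quantity as known, the error reappears in the quantities it estimates.

Ants of different sizes open their jaws to different angles on a bite sensor. Correcting them all with one force-angle curve assumes a common best angle. That angle probably shifts with size, so the correction can distort how strength scales with mass.

Wastewater analysts often represent each viral lineage by one mutation pattern. Real genomes carry extra mutations, which the fit accommodates by moving abundance between relatives. Both methods make one template serve things that differ.

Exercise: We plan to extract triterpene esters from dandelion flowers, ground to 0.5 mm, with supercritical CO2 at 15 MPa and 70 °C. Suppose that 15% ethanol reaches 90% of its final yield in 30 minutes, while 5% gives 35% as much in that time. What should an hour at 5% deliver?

Solution: It is tempting to send both curves toward one final yield, which predicts about 60% of the stronger fluid's half-hour yield. But that endpoint is another template, like the common jaw angle or the reference pattern. If it is too high, the fitted rate constant falls and the benefit of waiting is exaggerated.

In marigold, weaker conditions can lower the plateau, possibly through retention by the tissue. Published extractions also include weak fluids that nearly catch up, so for dandelion this is only a suspicion.

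To settle it, collect fractions under both conditions for at least an hour. Fit Y = A × (1 − exp(−kF)), where Y is cumulative yield and F is solvent, both per gram, with separate A and k. Multiply 35% by the weaker curve's own gain from 30 to 60 minutes. An already flat curve gives a gain near 1.1, or roughly 40%, while a rising one can give much more.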